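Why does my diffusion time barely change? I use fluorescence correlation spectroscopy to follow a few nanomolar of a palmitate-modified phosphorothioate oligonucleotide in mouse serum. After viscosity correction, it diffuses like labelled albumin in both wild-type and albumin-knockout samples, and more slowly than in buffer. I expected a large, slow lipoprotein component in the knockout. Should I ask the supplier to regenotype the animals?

Your probe's phosphorothioate backbone binds proteins itself, so this result is plausible in true knockouts. Diffusion reports size, and a tight binder such as histidine-rich glycoprotein could pass for albumin.

Measure Kd for that protein, transferrin, albumin, HDL and LDL. Rank them by w = binding-site concentration/Kd, using each serum's concentrations, with shares of about w/(1 + Σw). Without albumin, a scarce, tight binder can still outweigh lipoproteins.

That protein's role is unconfirmed, so test it by depletion and add-back. Albumin-like diffusion alone proves albumin binding in neither serum.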